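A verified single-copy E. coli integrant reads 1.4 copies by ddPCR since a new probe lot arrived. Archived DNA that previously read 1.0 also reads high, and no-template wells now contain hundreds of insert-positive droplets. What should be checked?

Check the new probe lot for contamination with insert template. Positive blanks and a shift in archived DNA point to the assay, and the timing implicates the probe, which can pick up synthetic template during manufacture or plasmid during resuspension. Next likeliest is plasmid or amplicon in the water, primers or supermix, especially anything opened at the same time.

First look at the existing plots. A distinct cluster in the blanks at the normal positive amplitude means real template. If the negative cloud has instead risen or smeared across the threshold, suspect degraded probe or a wrong dilution, check the concentration and reset the threshold. Also compare copies per µl: if contamination explains everything, the blanks should contain about 0.4 times the samples' reference concentration. If they fall well short, check whether the reference counts have dropped too.

Then run one plate comparing the old and new probe, using fresh water, primers and supermix, with three or four blanks and the archived DNA for each. If no old probe remains, use an unopened tube of the new lot or a replacement. Add a set of blanks with your current reagents and no new probe tube involved, if you can. Positives only with the new probe convict it, while clean blanks with both implicate the reagents you replaced. If everything is positive, suspect the pipettes or bench, clean with fresh 10% bleach followed by water, and set up elsewhere with filter tips.

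If the probe is responsible, send the supplier the plots and request a resynthesis, mentioning any synthetic insert you ordered from them. Should contamination persist, move to a different insert amplicon, or to an insert-chromosome junction if plasmid is the source.

Repeat the runs made since the lot arrived rather than subtracting the background, once the blanks are down to a droplet or two and the archived DNA reads 1.0. There is no reason to rederive the strain.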